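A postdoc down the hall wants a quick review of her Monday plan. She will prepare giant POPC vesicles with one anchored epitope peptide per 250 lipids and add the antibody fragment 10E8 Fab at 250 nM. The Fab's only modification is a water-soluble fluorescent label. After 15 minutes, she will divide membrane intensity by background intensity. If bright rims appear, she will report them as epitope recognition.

Reading rim brightness as recognition is standard, and its weakness is that protein held by lipid alone gets counted too. That happens when 10E8 Fab carries a membrane-seeking aromatic group, which makes it bind bare giant vesicles mimicking the plasma membrane without any epitope. Her Fab has no such group. Ordinary fluorescent 10E8 Fab stays at background on epitope-free giant vesicles, so there is nothing for a protective polymer-lipid coating to suppress. She should run Monday's experiment as written and report the rims as epitope binding.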